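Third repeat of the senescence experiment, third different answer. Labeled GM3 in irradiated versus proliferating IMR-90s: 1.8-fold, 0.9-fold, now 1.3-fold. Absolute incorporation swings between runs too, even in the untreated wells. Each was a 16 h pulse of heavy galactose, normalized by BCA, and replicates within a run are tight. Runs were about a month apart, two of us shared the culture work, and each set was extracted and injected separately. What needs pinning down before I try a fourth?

Pin down the state of the cells first, especially the proliferating controls. Tight replicates with a shifting baseline point to something shared by a whole run, and IMR-90s change considerably with age and density.

Before culturing, reinject stored extracts from all three runs in one randomized batch. If they converge, the problem was measurement. If not, work through these in order:

- Culture history is likeliest. Thaw from one bank at matched population doublings, and pulse controls at 50 to 60% confluence. Check whether the old results track with who did the culture.
- Senescence may have differed. Fix the dose and interval, typically 10 Gy and ten days, and verify with EdU and SA-beta-gal each time.
- Labeling conditions may have drifted. Use one serum lot, tracer stock and glucose concentration, and always feed 24 h before the pulse.
- Extraction and normalization can add variation. Add internal standard before extracting, and report labeled fraction and labeled GM3 per cell, since senescent cells carry more protein.

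Then run three independent cultures from one written protocol, freeze the pellets, and extract and inject them together with a pooled QC. Analyze the ratios with each culture as one replicate. If they still straddle 1, any effect is probably small, and your current three are compatible with no change.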